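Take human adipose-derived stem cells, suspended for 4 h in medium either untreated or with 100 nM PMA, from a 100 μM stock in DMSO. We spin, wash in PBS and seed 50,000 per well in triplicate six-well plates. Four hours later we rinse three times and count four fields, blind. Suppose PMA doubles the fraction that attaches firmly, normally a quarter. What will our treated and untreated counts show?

We should count about twice as many cells per field in the treated wells. Of the 50,000 seeded, about 12,500 untreated and 25,000 treated cells will survive the rinses. Over a well of about 9.6 cm², that is roughly 13 and 26 cells per square millimetre, sparse enough to count easily and to leave plenty of free plastic.

We might wonder about the solvent, since only the treated cells meet DMSO. To undo the result, it would have to shift attachment about as much as PMA does. But the thousandfold dilution leaves just 0.1% DMSO, which cultured cells generally tolerate for days, and ours see it for four hours before we wash it away. Any effect should be slight beside a doubling. Individual fields will scatter, but twelve per condition, at roughly a square millimetre each, give us around 150 cells against 300, a gap well beyond counting noise.

The obvious reading therefore holds, and our treated counts will be about double the untreated ones.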